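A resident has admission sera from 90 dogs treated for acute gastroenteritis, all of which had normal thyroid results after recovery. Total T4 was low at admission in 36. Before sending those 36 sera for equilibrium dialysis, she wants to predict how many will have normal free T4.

Let t and f be the fractions of all sick dogs with low total and low free T4. If low free T4 occurs only alongside low total T4, and high results are rare, her subgroup's normal fraction is p = 1 − f/t, below the pooled 1 − f.

Here t = 0.4, so a hypothetical pooled 80% becomes 50%.

Evidence on p conflicts without explanation, spanning roughly 40% to nearly 100%, and measurement conditions can shift it greatly. She should request her laboratory's subgroup figure. Low results during illness cannot establish hypothyroidism, hence retesting two to four weeks after discharge.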